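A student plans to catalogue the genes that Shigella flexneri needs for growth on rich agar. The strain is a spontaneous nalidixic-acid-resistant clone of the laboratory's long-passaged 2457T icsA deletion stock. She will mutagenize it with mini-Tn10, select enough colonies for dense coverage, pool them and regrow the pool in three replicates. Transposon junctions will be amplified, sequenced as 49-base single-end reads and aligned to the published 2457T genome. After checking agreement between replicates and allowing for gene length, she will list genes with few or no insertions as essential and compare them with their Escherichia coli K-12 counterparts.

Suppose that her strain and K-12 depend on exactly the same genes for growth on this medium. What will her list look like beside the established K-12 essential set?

I need to ask what an empty stretch in her insertion map can mean. A gene may be indispensable, but it will look just as empty if its reads cannot be placed or if it isn't in her strain at all.

That last possibility matters because she is aligning to the published 2457T genome while mutagenizing a long-passaged, recloned derivative. Shigella carries hundreds of insertion sequences, and recombination between them readily deletes blocks of DNA. Any lost gene will score zero insertions in every replicate, and one deletion could add dozens of false essentials. I can't know that her clone has such a deletion, but it is quite plausible.

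The repeats cause a more certain problem. A 49-base read within a multicopy element cannot be assigned to one copy. If she discards ambiguous reads, many transposase and other repeated genes will look essential, potentially hundreds, against a true set of roughly 300.

I also expect some excess from the mutagenesis and outgrowth. Tn10 has target preferences, so some dispensable genes will be sparsely hit, while slow-growing mutants will dwindle in the pool even though they could survive as isolated K-12 knockouts. Length correction fixes neither problem, and replicates from one pool will share them.

So I expect her list to contain most of the K-12 essential set but to be noticeably longer, with apparently Shigella-specific essentials despite identical biology. A few true essentials will be missed because they tolerate insertions in dispensable ends or domains. She should sequence her actual parent clone, exclude absent and non-uniquely mappable genes, and treat runs of adjacent empty genes as suspected deletions. Remaining differences need individual knockouts before she calls them species differences.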